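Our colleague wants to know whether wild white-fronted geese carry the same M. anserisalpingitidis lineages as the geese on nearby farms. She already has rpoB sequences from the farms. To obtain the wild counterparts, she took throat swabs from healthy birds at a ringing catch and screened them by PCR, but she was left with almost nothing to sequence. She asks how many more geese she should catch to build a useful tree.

Switch to cloacal swabs before enlarging the catch. Rotate each gently against the wall, 1–2 cm inside the vent. Healthy wild geese, like farmed ones, carry their mycoplasmas there, and throat sampling may overlook nine tenths of detectable carriers, starving the tree of sequences. Screen with genus PCR, identify the species, and then sequence rpoB. Provisionally expect about half the birds to yield M. anserisalpingitidis, so catch at least twice as many as the sequences needed. Support for that yield is thin, so revise it after the first cloacal batch.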